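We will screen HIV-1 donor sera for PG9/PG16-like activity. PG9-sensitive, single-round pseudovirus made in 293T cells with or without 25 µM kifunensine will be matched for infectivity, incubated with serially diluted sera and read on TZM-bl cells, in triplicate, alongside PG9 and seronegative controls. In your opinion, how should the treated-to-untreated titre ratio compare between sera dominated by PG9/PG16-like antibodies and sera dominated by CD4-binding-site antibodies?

I start from what kifunensine does to the virus. It blocks class I mannosidases, leaving Env with mostly Man9 and Man8 glycans. PG9 and PG16 need particular processed glycans at the trimer apex, notably Man5-type sugars at N160, so treated virus should largely escape them. CD4-binding-site antibodies mainly recognize a protein surface that remains intact.

But the two stocks differ in glycans across the whole envelope, so I wonder whether every antibody might lose potency. That error would not cancel in the ratio, and seronegative controls would not reveal it. To mimic PG9, however, it would have to cost unrelated antibodies severalfold or more. Much of the Env shield is already oligomannose, and the treated virus must still expose its CD4 site to enter cells. I would expect modest shifts in either direction, roughly twofold, and some mannose-dependent antibodies may even improve. General resistance on the scale of PG9 escape is unlikely.

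I also ask whether matching infectivity really matches antigen. If treated particles are less infectious, I will be adding more Env, which could soak up antibody. At ordinary pseudovirus inputs, though, antibody is generally in excess, so the fraction neutralized depends little on particle number. A few times more virus should barely move the titre.

So I expect a clearly lower treated-to-untreated ID50 ratio for PG9/PG16-dominated sera, roughly 0.1 or less when those antibodies supply nearly all the activity, against roughly 1 for CD4-binding-site sera. Other antibodies in a serum will limit the fall, and treated titres below the first dilution will give only an upper bound on the ratio. The screen should work as planned, with PG9 confirming the treatment and an N160 mutant offering a natural way to map the hits.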